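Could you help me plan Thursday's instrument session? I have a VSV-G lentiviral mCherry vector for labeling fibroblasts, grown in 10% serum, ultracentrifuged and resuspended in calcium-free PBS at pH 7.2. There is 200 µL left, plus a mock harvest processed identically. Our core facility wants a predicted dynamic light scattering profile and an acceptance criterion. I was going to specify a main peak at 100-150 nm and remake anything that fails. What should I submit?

A hasty reading against that criterion could reject usable vector as debris. Purification leaves little serum per virion, and these particles can self-aggregate even in your buffer. Predict a main peak near 400-500 nm with some free virions. Those sizes come from one laboratory, so verify them as follows.

First, measure vector, PBS and mock at fixed attenuation and position, comparing correlation curves too. Filter only the buffer.

Next comes the most important test. Prepare two vector dilutions, each with 0%, 1% and 10% added serum, alongside matching blanks. Count residual serum and keep pH below 7.4. Calculate R, the large peak's intensity divided by the free-virus peak's. Expect R to fall as serum per virion rises, with dispersed particles appearing around 60-100 nm.

Serum's own scattering also lowers R, so pass spare aliquots through a 0.2 µm filter. Dispersed vector keeps its signal, whereas clustered vector loses its large peak. Check that anti-VSV-G antibody and magnetic beads remove that peak too.

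Finally, measure transduction before rejecting anything, because aggregated vector may still work.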